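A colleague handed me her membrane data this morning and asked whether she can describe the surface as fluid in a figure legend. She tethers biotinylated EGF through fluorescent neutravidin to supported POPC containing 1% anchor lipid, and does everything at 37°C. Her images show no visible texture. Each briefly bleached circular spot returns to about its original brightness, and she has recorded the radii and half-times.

Full recovery shows that the fluid is connected, which can still be true when tiny gel domains are present. That matters when protein is attached to lipids only a few degrees above melting, where binding may induce such domains. Her lipid is POPC, though, which melts around −2°C. With nearly forty degrees to spare, I have no reason to suspect them, and the ordinary reading holds. I'll calculate D = 0.224w²/t from each radius w and half-time t, send her the average, and tell her that "fluid" is fine.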